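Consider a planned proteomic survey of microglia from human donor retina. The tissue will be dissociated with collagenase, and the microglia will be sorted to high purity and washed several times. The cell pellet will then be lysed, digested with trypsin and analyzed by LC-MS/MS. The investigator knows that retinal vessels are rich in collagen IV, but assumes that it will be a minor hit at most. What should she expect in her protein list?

Expect little or no collagen IV, and use the standard workflow for cells. The sample consists of sorted, washed microglia, which carry very little basement membrane. Collagen IV released during dissociation leaves with the discarded liquid.

The prediction of a minor hit goes wrong in a different preparation. When isolated retinal vascular basement membranes are digested with collagenase and trypsin, and the whole digest is analyzed, collagen IV remains one of the leading proteins by peak area. That sample is made of basement membrane, and none of the released material is thrown away. Neither condition holds for the microglia.

The investigator should lyse the cells, reduce and alkylate the proteins, digest with trypsin, desalt, and search with trypsin specificity. She can normalize the peak areas as she would for any cellular proteome. Saving the dissociation fluid would only add material outside her question. If collagen IV is faint or absent, she should accept the result and continue with the survey.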